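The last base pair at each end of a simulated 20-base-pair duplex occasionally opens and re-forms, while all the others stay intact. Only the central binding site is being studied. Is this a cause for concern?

No. This is end fraying, which is normal in both real and simulated duplexes. Terminal pairs have a stacking neighbour on only one side, so they open readily, especially A-T or A-U pairs. Your central site is nearly a full helical turn from either end and the intervening pairs stay intact, so you can keep the trajectories and carry on.

For the analysis:

- Leave out the last two or three pairs at each end when calculating RMSD, helical parameters and groove widths.
- Align and cluster on the central region, so that end motion doesn't inflate the apparent flexibility of the site.
- If you want a quick check, compare a key binding-site distance in frames with open and closed ends. The distributions should overlap.

It would only need attention if opening spread several pairs inward and persisted, or if a loose base made lasting contact with the ligand, the binding site or a periodic image. In that case, use G-C pairs at the ends or add weak, flat-bottomed distance restraints to the terminal hydrogen bonds, around 1 to 2 kcal/mol/Å² beyond a heavy-atom distance of about 3.2 Å.

In your methods, simply note that the terminal pairs frayed transiently and were excluded from the analysis.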